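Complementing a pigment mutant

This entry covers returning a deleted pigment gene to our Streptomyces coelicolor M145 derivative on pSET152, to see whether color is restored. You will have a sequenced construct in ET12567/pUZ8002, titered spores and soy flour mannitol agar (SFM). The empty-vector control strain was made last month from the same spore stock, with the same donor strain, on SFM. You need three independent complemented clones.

Comparing agars and donors matters when a Streptomyces has never been conjugated, because SFM can support growth without yielding exconjugants. This recipient has already accepted the same backbone on SFM, so follow the standard procedure.

1. Pour SFM with 10 mM MgCl₂. It works for this strain, so a parallel casein starch series is unnecessary.
2. Grow and wash the ET12567/pUZ8002 donor. Washing removes antibiotics, and a nonmethylating donor is appropriate because S. coelicolor restricts methylated DNA.
3. Heat about 10⁸ spores at 50 °C for ten minutes to encourage germination. Cool them, mix with donor and spread.
4. Plate a mating with plasmid-free donor as well, to reveal any failure of selection.
5. Allow 14–20 hours at 30 °C for transfer. Overlay with our usual nalidixic acid and apramycin doses to suppress the donor and select recipients carrying the plasmid.
6. Purify three colonies under selection. Verify both junctions and loss of the empty attachment site, since resistance alone does not prove correct integration.
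7. Grow the clones beside the empty-vector strain, so that any color difference can be attributed to the insert.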